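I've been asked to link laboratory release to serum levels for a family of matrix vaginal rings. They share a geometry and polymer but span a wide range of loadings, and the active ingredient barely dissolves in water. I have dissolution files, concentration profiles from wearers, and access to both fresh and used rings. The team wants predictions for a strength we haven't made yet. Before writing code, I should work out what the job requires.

The question that decides everything is whether more drug in the ring means more drug out during wear. There is well under a millilitre of fluid around it. Should that become saturated, removal governs delivery, and scaling from sink data could overshoot severalfold at the top strengths.

First, I need both aqueous and sink curves, along with residual assays on the used rings. Aqueous curves lying on top of one another are my warning, especially if worn rings stay mostly full and lose far less than in sink medium. I would then provisionally assign higher loadings the same released mass. A closed vessel can saturate on its own account, so I want a second worn loading to confirm it.

Second, I'll fit every sink curve to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A is the fast pool, and B is loading − P0 − A. Pinning down P0 takes samples from the first eight hours.

Third, I'll lock those amounts, substitute α/(1 + γ) and β/(1 + γ), and find the γ that gives the mean mass lost by removal. I must do this afresh for each loading. With a pooled γ, my predictions would keep climbing where real delivery had stopped. A quadratic of γ against loading may serve for the new strength, provided I only interpolate.

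Fourth, the slowed release rate becomes the input to a population pharmacokinetic model. I'll give burst and sustained release their own absorption rates, let γ vary log-normally between wearers, and fit serum levels together with individual released amounts.

Finally, I'll drop a middle loading, refit and predict it, looking for area under the curve and peak within 10%. That check matters because the approach rests on one product, saturation is an inference, and peaks can miss the target.

The sink test stays useful for telling batches apart. Any change of drug, polymer or size means estimating the ceiling again.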